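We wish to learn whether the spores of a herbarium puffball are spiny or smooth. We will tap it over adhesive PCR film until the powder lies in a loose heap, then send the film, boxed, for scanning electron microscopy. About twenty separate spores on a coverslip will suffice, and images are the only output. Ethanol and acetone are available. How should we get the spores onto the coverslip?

Solvent might kill the spores, but that is harmless when you only want pictures.

Moving a sample off a sticky collector does invite losses, and these matter whenever the answer depends on how much arrives. In qPCR work, soaking such film in either solvent and extracting the dried residue can lose the whole signal, for unknown reasons. There, one bead-beats the film itself, using an adhesive that stays intact.

Your question doesn't depend on yield. A visible heap holds millions of spores, most of them touching no glue, and you need twenty. Even if every spore on the adhesive stayed put and most of the rest were lost, those remaining would still be spiny or smooth. Simply rinse a little powder off with a drop of ethanol, dilute it, dry it on the coverslip, and coat it for imaging as usual.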